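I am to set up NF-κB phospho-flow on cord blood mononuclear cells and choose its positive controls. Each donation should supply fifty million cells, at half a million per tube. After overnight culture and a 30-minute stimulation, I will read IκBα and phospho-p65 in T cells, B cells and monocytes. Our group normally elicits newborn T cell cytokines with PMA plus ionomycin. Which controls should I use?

Most people would worry about running out of newborn cells, but a hundred tubes' worth is ample.

What matters more is that our local experience concerns a late outcome, and I am measuring an opening move. Making a product takes several cooperating pathways, so the conditions for making it can exaggerate what starts any one of them.

Here the product is cytokine, and the opening move is IκB kinase activation, which protein kinase C can probably accomplish alone. By copying our recipe, I might wrongly write off PMA as too weak, and assume that one strong cocktail validates every gate.

In standard human PBMC preparations, PMA without ionomycin activates NF-κB across essentially the entire T and B populations, while monocytes give no robust response. Cord cells may differ, so I will pilot vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS for 30 minutes in a 37°C water bath, with a PMA-plus-ionomycin tube for comparison. If PMA lowers IκBα and raises phospho-p65 throughout both lymphocyte gates, and LPS does so in monocytes, I will adopt PMA alone as the lymphocyte control and LPS as the monocyte control.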